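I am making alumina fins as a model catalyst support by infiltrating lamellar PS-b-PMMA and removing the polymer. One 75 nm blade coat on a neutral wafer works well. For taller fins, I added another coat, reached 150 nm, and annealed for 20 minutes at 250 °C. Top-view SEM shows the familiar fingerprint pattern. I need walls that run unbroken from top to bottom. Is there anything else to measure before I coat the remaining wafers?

Image a cleaved edge of the alumina beside one made from a single 150 nm coat before committing those wafers. Vertical lamellae are likely by either route, so both can show fingerprints. However, successive coats seem to order separately before their boundary disappears. The lower walls may run in one direction and the upper walls in another, leaving a crisscrossed structure that further heating is slow to remove.

Your doubled thickness suggests that the bottom coat survived. You already know that a thin layer stands upright, which leaves the question of how the layers join.

Make the thick control by adjusting concentration and blade speed. Heat pieces of both films for about 5, 60, 300 and 1200 seconds, quench them below the glass transition, and convert them to alumina. Follow individual walls downward, looking for changes of direction near mid-height.

If crossings are absent or heal, keep your process. If they persist, use the single coat, provided its walls are continuous. The evidence is only qualitative, so inspect several locations to judge how common crossings are.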